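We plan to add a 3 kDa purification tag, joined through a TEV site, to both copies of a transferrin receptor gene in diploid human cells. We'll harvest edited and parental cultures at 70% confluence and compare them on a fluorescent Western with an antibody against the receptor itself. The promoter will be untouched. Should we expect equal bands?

Equal bands require both equal amounts and equal detection, and you're changing the very molecule being detected. Even a slight addition may change how a protein reads in an assay.

I can't predict your result. Tagged GluA2, a neuronal receptor, can smear and look scarce at normal levels, and nobody has established why. If yours behaves similarly, you would blame the edit for lowering expression. Then again, some tags really do lower it.

To tell these apart, give both cell lines a TEV digest and a matched mock incubation, keeping SDS, heat and cysteine-alkylating inhibitors away until afterward. Confirm that the tag is fully removed and the parental signal is unaffected. Quantify each whole band region, smear included, and base your answer on the digested lanes. If expression is normal, those should match.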